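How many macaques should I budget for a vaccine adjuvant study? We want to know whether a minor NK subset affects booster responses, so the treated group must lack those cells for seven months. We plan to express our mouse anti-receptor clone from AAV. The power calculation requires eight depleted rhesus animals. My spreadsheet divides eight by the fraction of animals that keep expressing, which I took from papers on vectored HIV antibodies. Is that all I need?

That quick calculation could make you buy far too many animals. HIV broadly neutralizing antibodies are heavily mutated, a trait associated with anti-drug responses, so their failure rate transfers poorly. Mouse variable domains can sustain depletion for most of a year without grafting or immunosuppressants.

Get your denominator from a pilot. Keep the variable domains as they are, use rhesus IgG1 with half-life-extending LS substitutions and a heavy-chain tag, and add three miR-142 target sites to the 3′ untranslated region. Deliver 3 × 10^12 genome copies/kg of AAV9 over six muscle sites in seronegative animals whose allotypes all bind. Omit immunosuppression, which would also distort your vaccine readout.

Score success as continued depletion at seven months, staining for the tag to exclude coated survivors. Do not count a small, passing anti-drug response as failure. Then enroll 8/p animals, rounded up, where p is the success fraction.

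Also calculate with p's lower confidence bound. Existing support involves one antibody in SIV-infected animals and leaves room for nearly half of recipients to fail.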